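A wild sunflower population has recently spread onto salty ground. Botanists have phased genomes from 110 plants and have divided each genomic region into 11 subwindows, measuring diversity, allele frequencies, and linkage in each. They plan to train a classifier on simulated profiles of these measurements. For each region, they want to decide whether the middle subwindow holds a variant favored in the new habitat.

When a new beneficial mutation fixes, nearby diversity vanishes. Farther out, recombination leaves one common haplotype among varied others. Now halt that mutation at frequency p. The center itself holds one haplotype near frequency p among varied others, resembling a flank.

A classifier taught only fixation should therefore usually answer "linked" and rarely "soft." It follows that training needs partial hard and partial soft classes, with p uniform on 0.20–0.99, plus linked versions. This generally rescues most partial hard sweeps while barely affecting other classes. Empirical support varies, so verify the improvement on withheld simulations.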